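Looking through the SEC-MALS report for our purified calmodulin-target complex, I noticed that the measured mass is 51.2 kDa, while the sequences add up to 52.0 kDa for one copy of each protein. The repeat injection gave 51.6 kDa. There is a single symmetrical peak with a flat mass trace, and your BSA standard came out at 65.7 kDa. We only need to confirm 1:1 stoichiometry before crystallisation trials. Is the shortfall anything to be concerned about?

No, the shortfall is nothing to worry about, and your data support a 1:1 complex. The two measurements are 1.5% and 0.8% below the sequence mass, well within the roughly 5% accuracy expected of SEC-MALS. The BSA standard also reads about 1% below its expected 66.4 kDa, so the small offset probably just reflects calibration or the assumed dn/dc.

Taking calmodulin as about 16.7 kDa, the alternatives are all far from your result:

- The target alone would be about 35 kDa.
- Two calmodulins on one target would be about 69 kDa.
- One calmodulin with two targets would be about 87 kDa.
- A 2:2 complex would be 104 kDa.

The symmetrical peak, flat mass trace and agreement between injections also indicate a homogeneous complex that holds together on the column, so there is no need for another run.

Go ahead with the crystallisation trials. Around 10 mg/ml is a reasonable starting concentration. If binding is calcium dependent, keep 1 to 2 mM calcium chloride in a HEPES or Tris buffer, and be wary of crystals in phosphate or sulfate conditions, which may be calcium salts.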